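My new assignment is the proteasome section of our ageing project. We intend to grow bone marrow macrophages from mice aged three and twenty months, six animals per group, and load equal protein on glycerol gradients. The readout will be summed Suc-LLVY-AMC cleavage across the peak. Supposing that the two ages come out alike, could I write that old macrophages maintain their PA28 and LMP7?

That sentence would turn equal function into equal composition. Yet differently built mixtures can work at the same rate, whenever the component that differs contributes little or has a stand-in.

Both possibilities apply to my cells. Macrophages can lose PA28α/β with only a slight change in the peak, conceivably because 19S caps do most of the activating. Standard β5 stands in for LMP7, after which cleavage goes down, stays level or goes up, depending on the report. No one has established why. I could thus claim preservation while overlooking a real decline with age.

Matching peaks would let me say only that cleavage of this peptide is similar. To say more, I must save unfractionated lysate from all twelve cultures and blot each for PA28β and LMP7. A reduced band would indicate depletion despite a normal peak. Given the uneven results from other laboratories, I also need wild-type, PA28-deficient and LMP7-deficient macrophages on our gradients before we use the old mice. Their separation, set against replicate scatter, should show whether our assay notices even complete loss of either protein.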